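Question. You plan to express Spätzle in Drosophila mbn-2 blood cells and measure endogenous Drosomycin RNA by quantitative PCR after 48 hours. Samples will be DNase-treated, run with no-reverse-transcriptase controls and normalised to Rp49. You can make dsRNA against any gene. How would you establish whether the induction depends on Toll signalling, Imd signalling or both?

Model answer. Genomic DNA is the obvious worry, but the DNase and accompanying controls address it. The harder task is choosing one component to represent each pathway. If that component works for both, its loss exaggerates the importance of the pathway being tested. Thus HIV integrase mutations that remove RNA binding also remove binding to a host protein, overstating the case for RNA.

The tempting choice here is Relish, the Imd transcription factor, whose knockdown could make a pure Toll response appear mixed. In S2 cells, a Spätzle-induced Drosomycin reporter can need Relish as well as Dorsal without upstream Imd components. The evidence is inconsistent across laboratories, so include Relish to check whether mbn-2 transcripts behave similarly.

Base the assignment on MyD88 for Toll and Imd or Kenny for Imd, against induced and uninduced GFP dsRNA controls. Verify that the Imd-side knockdowns suppress Attacin A induction by heat-killed E. coli. If they spare Drosomycin while MyD88 knockdown blocks it, conclude Toll, whatever Relish does.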